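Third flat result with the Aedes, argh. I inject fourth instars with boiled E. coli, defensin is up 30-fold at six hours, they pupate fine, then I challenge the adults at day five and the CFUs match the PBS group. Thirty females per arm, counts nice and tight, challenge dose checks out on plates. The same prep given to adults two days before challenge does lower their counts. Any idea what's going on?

Most likely it's the boiled prep. Your controls show that it stimulates and the assay works, but dead bacteria get degraded, and in mosquitoes the stimulus probably has to persist through metamorphosis to protect adults. To check that in your Aedes:

1. Make sublethal live E. coli the main larval treatment, keeping the boiled and PBS arms. Plate some adults before challenge, and use a differently marked challenge strain to keep carryover out of your counts.
2. Add larvae injected with 69 nl of 1 µm carboxylate-modified microspheres (0.2% solids in PBS). They can't be degraded, so they test persistence without infection.
3. Measure defensin and cecropin in unchallenged adults on days one and five, and challenge siblings at both ages. Protection only on day one means it carries over, then wanes.
4. Prime adults and wait as long as in your larval experiment. Lost protection means time alone could explain it, while lasting protection implicates metamorphosis.

If only persistent stimuli protect, call it sustained immune activation, since strict priming requires a return to rest. If all larval arms stay flat despite good delivery, report no detectable protection, with your confidence interval and adult positive control.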